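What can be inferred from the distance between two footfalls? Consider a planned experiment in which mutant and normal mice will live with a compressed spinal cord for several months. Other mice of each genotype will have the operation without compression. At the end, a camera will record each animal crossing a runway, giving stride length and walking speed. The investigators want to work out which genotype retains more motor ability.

A stride depends on what the mouse can do, how fast it is going, its usual walking style, and possibly what hurts. One number cannot separate these. Indeed, after 12 weeks of neck cord compression, female Mir21 knockouts stride shorter than wild types while swimming faster and staying longer on a rotating rod, with a performance advantage exceeding half. Each contribution therefore needs its own observation.

1. **Ability needs a demanding task.** Film swimming at 25–30°C and divide distance by time for continuous swims without wall contact. For the rod, train at low speed for 30 minutes daily over five days, then average three runs accelerating from 3.5 to 35 rpm, capped at 500 seconds. Leaving this until the endpoint sacrifices earlier scores, but is a precaution against practice acting as rehabilitation.

2. **Pace must be held equal.** Compare strides at matched walking speed.

3. **Usual style shows without injury.** Test the sham-operated mice too, comparing their performance by swimming because shams reach the rod's cap. The gait difference associated with injury is (injured mutant − sham mutant) − (injured normal − sham normal).

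4. **Sensitivity needs measuring directly.** The Mir21 knockouts are more sensitive, though that does not prove they shorten their steps to avoid pain. After an hour's acclimatization, touch each paw ten times with a 0.4 g von Frey filament and count withdrawals. Omit from this analysis mice with more than two before surgery. For heat, average three tail flick latencies.

The decisions follow. If gait and swimming agree, keep gait. If they disagree and shams share the gait difference, judge each genotype against its own shams.

If disagreement appears only after injury, first try repeating gait and filament tests under a non-sedating analgesic and under vehicle. Closure of the gap with analgesic alone would favor guarding. Persistence despite reduced sensitivity would point away from the paws, without excluding neck pain. If neither changes, nothing is resolved.

Since swimming and rod scores could themselves reflect pain or miss deficits, let neither overwrite gait. Report disagreeing results side by side.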